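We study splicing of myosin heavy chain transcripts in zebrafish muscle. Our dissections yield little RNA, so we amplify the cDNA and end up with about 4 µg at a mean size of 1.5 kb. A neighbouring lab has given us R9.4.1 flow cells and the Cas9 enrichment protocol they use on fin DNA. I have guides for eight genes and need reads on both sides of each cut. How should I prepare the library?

The borrowed protocol needs two additions, chiefly a step that seals existing 3′ ends. Your cDNA has twenty times the ends of 30 kb DNA per microgram. Even after phosphatase, their hydroxyls seem to capture adapters by one strand, leaving most pores showing adapter and under a tenth reading.

Start by mixing 2 µg cDNA, 20 U terminal transferase, 0.1 mM ddGTP and 0.25 mM CoCl₂ in 50 µL transferase buffer. Hold at 37 °C for two hours, then 75 °C for 20 minutes, and purify on beads. Dephosphorylate and heat-inactivate as usual, then cut with 10 pmol Cas9-guide complex for 15 minutes at 37 °C.

Next, digest the bound Cas9, which otherwise skews reads toward the PAM side. Use thermolabile protease at 56 °C for 10 minutes and inactivate at 70 °C for 15, adapting to your enzyme. Expect roughly fourfold more data from this alone. Finish with tailing, ligation and cleanup.

Pilot one library, because small panels are unproven and may yield much less than abundant repeats. Look for almost no adapter-state pores and reads leaving each cut in both directions.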